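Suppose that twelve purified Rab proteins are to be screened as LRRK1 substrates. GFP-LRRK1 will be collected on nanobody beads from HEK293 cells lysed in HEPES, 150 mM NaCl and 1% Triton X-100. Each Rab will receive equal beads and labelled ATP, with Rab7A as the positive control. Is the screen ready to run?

Every negative in this screen assumes that the enzyme survived isolation in working order. Yet solubilisation can weaken a catalyst while leaving its quantity untouched, and the slowest reactions then drop below detection first. Rab7A might still give a band and appear to validate the run, while poorer but real substrates were dismissed.

The lysis buffer should therefore change. LRRK1 captured from 1% Triton is abundant but only weakly active, for reasons unproven, though loss of a multimer is possible. Lysis in 0.3% CHAPS or 1% digitonin gives as much kinase, with activity closer to recombinant LRRK1. These detergents extract about half as much cellular Rab7A, which matters for lysate blots but not when substrates are added. Use CHAPS, omit Triton from all washes, and, as the supporting data are few, benchmark the beads against recombinant enzyme on Rab7A before screening.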